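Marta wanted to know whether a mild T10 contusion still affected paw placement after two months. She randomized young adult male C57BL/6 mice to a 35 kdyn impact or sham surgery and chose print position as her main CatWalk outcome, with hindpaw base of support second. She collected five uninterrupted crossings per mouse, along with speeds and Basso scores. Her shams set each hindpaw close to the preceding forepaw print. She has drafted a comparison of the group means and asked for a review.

Marta's choice of outcomes is sound. Print position can hide a mild injury when the uninjured animals already place their paws abnormally. A/J mice are the case to remember: their placement and step order look impaired without any lesion, so girdle and four-paw support are better candidates for them. Marta used C57BL/6 mice, and her shams place their paws normally. An injury-related increase has room to show, and both her measures suit this strain.

She should finish the analysis in the ordinary way.

1. She should confirm that each mouse was plantar stepping and that the software labeled the paws correctly.

2. For print position, she should take the distance between each hindpaw print and the preceding forepaw print on the same side. For base of support, she should take the average width between the hindpaws.

3. She should average the five crossings, so that each mouse contributes one value per outcome.

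4. She should compare injured mice with their concurrent shams using two-sided tests and report differences with confidence intervals. Print position stays primary, as planned.

5. She should repeat the comparison with walking speed as a covariate, because many gait measures vary with pace.

6. She should report the Basso scores next to the gait results and say whether they agree.

A larger print position distance in the injured group would support a lasting placement deficit, and a wider hindpaw base would add to the case for altered gait. A wide interval spanning zero would leave the question open. In that event, she could size a follow-up at about 16 × (SD/difference)² mice per group for 80% power at two-sided α = 0.05.

She has no reason to replace her primary outcome, and the comparison can proceed as drafted.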